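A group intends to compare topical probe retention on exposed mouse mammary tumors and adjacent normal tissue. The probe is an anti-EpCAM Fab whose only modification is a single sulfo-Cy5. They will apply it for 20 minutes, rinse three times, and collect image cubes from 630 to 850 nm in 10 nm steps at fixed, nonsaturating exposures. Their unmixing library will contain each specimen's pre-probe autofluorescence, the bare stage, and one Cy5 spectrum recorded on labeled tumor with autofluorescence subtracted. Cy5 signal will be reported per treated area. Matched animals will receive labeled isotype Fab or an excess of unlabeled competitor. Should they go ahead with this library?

A single Cy5 spectrum is adequate if the dye emits with essentially the same spectral shape wherever it is retained. Differences in brightness alter only the fitted coefficient, so the relevant risks are those that could shift or reshape the emission between tumor and normal tissue.

Interaction between dyes is one candidate, since heavily labeled antibodies can form dye aggregates with altered spectra. Here each Fab carries one fluorophore, and sulfonation discourages both stacking and partitioning into the fat of the normal gland. There is also no quencher, second dye or cleavable group to create another emitting form. Some Fab may be internalized during the 20 minutes, but Cy5 emission is largely insensitive to pH over the endosomal range. Bound, free and internalized probe should therefore look much alike.

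The tissue itself could filter the emission. However, topical application keeps most of the probe near the surface, where optical paths are short, and hemoglobin absorbs relatively weakly around the Cy5 peak near 670 nm. Recording the reference on labeled tumor already incorporates typical filtering. Some difference in scattering between tumor and fat will remain, but it should mainly affect amplitude, which a second, nearly identical Cy5 spectrum would not correct. Adding one would chiefly make the fit less stable.

Background is more likely to vary, because porphyrins and dietary chlorophyll products emit in this window. Each specimen supplies its own pre-probe autofluorescence, which accounts for variation between animals, and the stage has its own component. Subtracting autofluorescence from the Cy5 reference keeps tumor background from being counted as probe, while fixed, nonsaturating exposures preserve the linearity that unmixing requires.

The remaining concerns are about interpretation. Reporting per treated area allows for unequal region sizes. Nonspecific trapping cannot be distinguished spectrally from EpCAM binding by any library, and the isotype and competition animals are the appropriate means of separating them.

The library covers the emitters that can reasonably be expected, and the group should go ahead with it as planned.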